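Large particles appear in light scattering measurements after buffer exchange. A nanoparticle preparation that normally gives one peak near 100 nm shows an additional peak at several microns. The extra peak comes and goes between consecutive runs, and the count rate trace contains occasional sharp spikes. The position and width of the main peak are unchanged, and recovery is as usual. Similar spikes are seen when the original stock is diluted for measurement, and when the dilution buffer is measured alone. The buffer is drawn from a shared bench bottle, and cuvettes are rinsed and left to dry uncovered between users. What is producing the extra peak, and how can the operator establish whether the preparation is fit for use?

The extra peak is almost certainly dust or other stray particles from the dilution buffer or cuvettes. The deciding observation is that the spikes appear in buffer alone, with no nanoparticles present. Large particles scatter so strongly that one drifting through the beam can create a micron peak in one run and be gone by the next. The unchanged main peak and normal recovery also argue against aggregation during the exchange.

To locate the source, measure the shared buffer in a new, clean cuvette before and after passing it through a 0.1 or 0.2 µm filter, discarding the first milliliter. Then measure filtered buffer in one of the shared cuvettes. Spikes removed by filtration implicate the bottle, which may contain dust or microbial growth, while spikes that return in the shared cuvette implicate the open drying. Both may contribute. If they persist with everything clean, check for bubbles, tap the cuvette gently, and let it reach temperature.

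Once the blank gives a low, steady count rate, dilute both the original stock and the exchanged preparation in fresh filtered buffer and run each three to five times. Leave the samples themselves unfiltered, since filtering could remove the very aggregates being checked for. The preparation passes its size check if it gives the usual peak near 100 nm and its normal PDI, without recurring spikes. Only if the large peak persists in the exchanged sample while the blank and stock are clean does the exchange need investigating.

From then on, use freshly filtered buffer and store cuvettes capped or inverted in a covered box. If the shared bottle also supplied the exchange buffer and the particles are destined for cells or animals, repeat the preparation with sterile buffer or check sterility and endotoxin, which light scattering cannot assess.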